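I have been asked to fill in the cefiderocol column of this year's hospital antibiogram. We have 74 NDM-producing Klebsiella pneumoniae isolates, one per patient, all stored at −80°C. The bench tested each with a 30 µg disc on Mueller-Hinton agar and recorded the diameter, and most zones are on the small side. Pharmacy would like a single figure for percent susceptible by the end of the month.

The usual approach would be to retest zones within EUCAST's area of technical uncertainty (ATU) and count anything smaller as resistant. Its flaw is that, in these organisms, zones below the ATU can be falsely resistant too. As many as three quarters of those isolates may be susceptible in broth, so I could write off a useful drug. The likely reasons are minimum inhibitory concentrations (MICs) near the breakpoint, disc brand and agar composition, since uptake depends on iron availability.

I will therefore accept only susceptible zones outside the ATU. Everything else, including the smallest zones, stays pending until microdilution decides it. Since that will probably be most of the collection, I may as well run all 74.

I need iron-depleted, cation-adjusted Mueller-Hinton broth, or a validated commercial equivalent checked against EUCAST's product warnings. I will inoculate at 5 × 10⁵ CFU/mL and incubate in air at 35 ± 1°C for 18 ± 2 hours. The MIC is the first well with a button under 1 mm or only faint haze, unless the kit says otherwise. Subject to our current table, ≤2 mg/L is susceptible and anything higher is resistant.

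Pharmacy's figure will be the number of clearly disc-susceptible or MIC-susceptible isolates divided by 74, with the method stated. Any disc-only figure I release earlier must be labelled a provisional lower estimate.

The evidence for this bias covers few materials and lacks clinical outcomes, so I cannot borrow a correction factor. Instead, I will tabulate our MIC categories above, within and below the ATU, noting how I count ATU results. Matching categories should make up at least 90% of all isolates, and false resistance should affect no more than 3% of MIC-susceptible ones. I will also calculate false susceptibility among MIC-resistant isolates and send some disagreements to the reference laboratory, because kits make mistakes too.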